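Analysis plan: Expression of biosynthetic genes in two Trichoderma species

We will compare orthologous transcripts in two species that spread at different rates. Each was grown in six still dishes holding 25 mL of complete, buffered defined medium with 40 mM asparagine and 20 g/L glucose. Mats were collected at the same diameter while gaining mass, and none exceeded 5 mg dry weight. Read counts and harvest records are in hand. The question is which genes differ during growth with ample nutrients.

Rejecting these samples as nitrogen depleted because they were harvested by size would throw away a valid comparison. That concern applies when a batch medium holds only a few millimolar free amino acids. A small mat can then consume half the supply and keep gaining mass after the rest is gone, so cultures have to be matched by what remains in their broth.

Here each dish began with 1 mmol of asparagine, which contains 28 mg of nitrogen. Even at a generous 10% nitrogen by weight, the largest mat holds only 0.5 mg, or under 2% of the supply. The 500 mg of glucose is also far beyond its needs. We will therefore accept the harvest by diameter without further staging.

We will analyze one-to-one orthologs, remove genes with very low counts, and normalize for library size and for transcript length in each species. We will fit a negative binomial model with species as the predictor and dishes as replicates. Fold changes will be reported at a 5% false discovery rate and interpreted as species differences in this medium.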